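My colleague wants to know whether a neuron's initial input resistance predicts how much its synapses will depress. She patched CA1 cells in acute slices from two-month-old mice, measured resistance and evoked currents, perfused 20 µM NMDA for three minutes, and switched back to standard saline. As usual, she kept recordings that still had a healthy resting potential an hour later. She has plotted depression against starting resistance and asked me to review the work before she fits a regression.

The regression should wait until she has examined the rejected recordings. In this preparation, NMDA followed by saline alone can leave neurons irreversibly depolarized, probably through lingering agonist and continued relief of magnesium block. Her health criterion may therefore select cells that resist the treatment. If susceptibility is related to input resistance, the slope could be misleading.

She should count the cells that never repolarized and look at their starting resistances. How often this happens is not established, so her own traces are the best guide.

For new recordings, she should terminate the three-minute exposure with an immediate five-minute chase of 100 µM APV, then restore saline. The bath should contain 1.3 mM Mg²⁺ and 1 mM ascorbate, although their individual contributions are unmeasured. The APV line must be primed and timed to take over exactly as NMDA delivery stops, since blockade during induction can prevent depression.

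She should also collect time-matched APV-only controls, report failed recoveries by group, and then ask whether resistance predicts depression beyond any drift in those controls.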